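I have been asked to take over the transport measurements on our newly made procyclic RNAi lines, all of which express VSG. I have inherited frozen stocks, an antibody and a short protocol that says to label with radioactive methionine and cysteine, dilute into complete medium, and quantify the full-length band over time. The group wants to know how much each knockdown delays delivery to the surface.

Everything will be divided by the first sample, so I need labeling to have finished when I take it. Dilution doesn't guarantee that. Certain lines of this type go on incorporating for as long as 30 minutes, and a fifth more label would stretch the time to half signal by about a quarter. Dropping early points would only cost me the period when transport begins.

The evidence comes from a few related lines, so I will test ours. I will sample induced and uninduced cultures at 0, 5, 10, 20 and 30 minutes, chasing with and without cycloheximide. I can start with 10–100 µg/mL final and look for the smallest effective dose.

VSG is clipped off once it reaches the surface, so I must immunoprecipitate the medium as well as the cells. Full-length plus released signal is my deciding number. If it keeps growing without drug, cycloheximide goes into control and silenced chases alike. If it holds level, I can skip the drug. If it shrinks, I should look for degradation or poor recovery.

On the day, I will warm the complete medium with any required drug already in it. After about 15 minutes of labeling at 10⁸ cells/mL, I will add nine volumes, mix, and put the zero aliquot straight on ice. I will then collect cells and medium over about four hours, in three biological replicates. I want to see no initial bump, and fragment building up as the precursor fades.

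Fitting the remaining full-length fraction to F(t) = exp(−kt) will give me a half-time, ln(2)/k, and its confidence interval. That covers ER exit, surface delivery and cleavage together. I will mark anything beyond four hours as an imprecise extrapolation.

Finally, stopping translation could disturb trafficking. I will compare late slopes with and without drug, and be wary of comparisons with drug-free half-times.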